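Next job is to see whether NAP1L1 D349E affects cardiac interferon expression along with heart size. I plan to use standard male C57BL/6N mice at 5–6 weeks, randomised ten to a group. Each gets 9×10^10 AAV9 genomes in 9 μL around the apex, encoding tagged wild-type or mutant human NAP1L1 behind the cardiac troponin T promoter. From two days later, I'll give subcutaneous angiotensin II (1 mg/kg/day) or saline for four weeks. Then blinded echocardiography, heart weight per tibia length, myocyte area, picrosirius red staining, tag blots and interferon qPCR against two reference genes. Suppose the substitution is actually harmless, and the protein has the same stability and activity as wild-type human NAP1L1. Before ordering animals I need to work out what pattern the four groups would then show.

The expected pattern is an angiotensin II effect with no effect of genotype. Both saline groups should look alike. Both angiotensin groups should show similar increases in wall thickness, heart weight per tibia length, myocyte area and picrosirius staining, probably with preserved ejection fraction. Tag blots should be comparable between constructs, with some scatter from the injections.

Could the delivery disturb this? Needle injury, AAV9 and excess human NAP1L1 might each shift interferon expression or cause local scarring. However, both constructs share the capsid, dose, promoter and route, and the proteins are assumed to behave identically. Any such shift would affect both equally. Without an empty vector I cannot measure the effect of overexpression itself, but the mutant comparison does not require that.

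The simple prediction therefore holds. Interferon transcripts may rise with angiotensin II or stay low, but mutant should match wild-type within each treatment. Two-way analysis should show a treatment effect on hypertrophy and fibrosis, with no genotype effect or interaction beyond chance.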